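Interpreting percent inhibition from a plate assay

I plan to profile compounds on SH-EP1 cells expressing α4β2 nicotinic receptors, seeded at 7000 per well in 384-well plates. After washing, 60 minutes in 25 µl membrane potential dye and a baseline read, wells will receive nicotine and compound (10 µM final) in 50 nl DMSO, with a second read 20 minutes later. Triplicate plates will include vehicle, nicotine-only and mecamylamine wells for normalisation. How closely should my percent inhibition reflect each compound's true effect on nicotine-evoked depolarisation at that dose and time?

Let's start with the DMSO, which can perturb membranes and receptors as well as deliver compounds. We are adding 50 nl to 25 µl, giving 0.2%. Trouble is more typical near a percent or above, and our matched controls share any small effect. The dense droplet may briefly create a local high concentration, but that matters much less at 20 minutes than it would for an immediate peak.

Nicotine also does a second job, desensitising α4β2 receptors while we wait. Could that erase our signal? It would have to shrink the gap between nicotine-only and mecamylamine wells towards the noise. A small residual current can keep these cells depolarised, so we expect a usable window, and each plate shows it directly. A compound that deepens desensitisation really does reduce the depolarisation we are asking about.

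Then we have the compounds, which might fluoresce, quench or interact with the dye. Our baseline precedes their addition, so it cannot correct this. To mislead us, the optical change must be a sizeable fraction of the nicotine window. At 10 µM, that is plausible for occasional coloured or very lipophilic compounds, but unlikely across an ordinary set. We can check suspicious hits without nicotine and against potassium-evoked depolarisation.

We should therefore expect percent inhibition to track the true effect closely for most compounds, within roughly the scatter of the controls. We divide each second read by its baseline, then set nicotine-only to 0% and nicotine plus fully blocking mecamylamine to 100% on each plate. This measures inhibition of depolarisation at 10 µM and 20 minutes, which need not equal the fraction of receptors blocked.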